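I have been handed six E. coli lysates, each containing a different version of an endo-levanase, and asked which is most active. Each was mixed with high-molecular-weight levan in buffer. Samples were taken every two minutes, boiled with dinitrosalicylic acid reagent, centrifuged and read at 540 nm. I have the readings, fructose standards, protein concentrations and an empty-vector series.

Could appearance mislead me here? On unstained levan agar, partial digestion can make the medium cloudier, so counting only clear halos can miss active clones. These reactions, though, were run in tubes and measured by reducing sugar. Each cut creates a reducing end whether the mixture looks cloudy or clear, so the usual calculation holds.

I will convert absorbance to micromoles with the fructose standards, fit the initial linear slope, subtract the empty-vector slope and divide by milligrams of protein. Then I will rank the lysates by that rate.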